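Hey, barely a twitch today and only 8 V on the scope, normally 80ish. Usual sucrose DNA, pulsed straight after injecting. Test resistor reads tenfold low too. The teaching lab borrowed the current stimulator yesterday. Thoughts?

The teaching lab most likely left the current range or multiplier one decade low. The resistor result clears the animal, electrodes and DNA, and the weak twitch says the drop is real, so a 1×/10× probe mismatch alone wouldn't explain it.

Pause the injections and check with the animal disconnected:

1. Compare the range switch, units and amplitude with your notes, including any isolator. Confirm constant-current mode, and check pulse width, frequency and count too.
2. Pulse the test resistor again. Voltage should equal current times resistance, so 10 mA through 1 kΩ gives 10 V. Then confirm at your working current.
3. If it's still low, double the resistance. If the voltage doubles, it's regulating the wrong current, so recheck the range and any external control input. If it barely changes, look for voltage mode, a lowered voltage limit or flat isolator batteries.
4. If the settings are right and it still fails, ask the teaching lab what they connected, and borrow another unit while yours is checked.

Don't compensate by turning up the dial on an animal, since restoring the range could then deliver ten times your usual current. Flag anything pulsed today as underdosed and expect poor expression. Once it's fixed, tape a photo of the correct settings to the case.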